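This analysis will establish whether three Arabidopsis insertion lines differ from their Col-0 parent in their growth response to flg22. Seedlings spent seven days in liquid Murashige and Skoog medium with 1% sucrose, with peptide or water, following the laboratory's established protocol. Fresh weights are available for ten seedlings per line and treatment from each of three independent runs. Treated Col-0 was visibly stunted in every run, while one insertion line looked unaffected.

The existing weights will be analysed as collected. The medium becomes a concern when this assay moves to poppy, where 1% sucrose can make responsive cultivars appear insensitive even beside a working Arabidopsis control. Such work calls for sucrose-free treatment medium, and an untested species calls for a comparison with and without sugar. Here, every line is Arabidopsis, and the parent responds under the very conditions used. No change of medium or sucrose pilot is needed.

1. We will confirm that each line's mock seedlings grew healthily.
2. For every line and run, we will calculate percent inhibition as 100 × (1 − mean treated weight / mean mock weight), using that line's own mocks.
3. We will plot the three values for each line beside those of Col-0.
4. We will test the interaction between line and treatment on log weights, treating runs as the independent replicates.

A line that is consistently less inhibited than Col-0 will be reported as having a reduced growth response to flg22.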